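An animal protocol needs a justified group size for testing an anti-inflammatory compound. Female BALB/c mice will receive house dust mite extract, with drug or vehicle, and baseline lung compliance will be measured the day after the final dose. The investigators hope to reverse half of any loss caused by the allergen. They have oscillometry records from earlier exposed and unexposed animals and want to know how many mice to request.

Most people would put the oscillometry difference into a power calculation. Deriving the group size shows why that is costly.

Two means, each from n mice, differ with standard error SD√(2/n). For 80% power at two-sided 5% significance, the effect must span 2.8 standard errors. Reversing a fraction f of a deficit Δ therefore requires n ≈ 16[SD/(fΔ)]².

But Δ depends on the maneuver. Oscillometry and partial loops start at a set pressure, where lungs may hold different air volumes, and show deficits of roughly 3% and 6%. Starting every lung empty probably explains why full-range loops show about 35%. Because Δ is squared, this choice can change n more than tenfold.

Base the request on a terminal pilot. Degas deeply anesthetized mice with about five minutes of pure oxygen and five of airway occlusion. Ramp slowly to 40 cmH₂O, descend to −10, and take ΔV/ΔP at 3–7 cmH₂O on deflation. Insert that outcome's deficit and SD. With f = 0.5, which remains an assumption, n ≈ 64(SD/Δ)² per group.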